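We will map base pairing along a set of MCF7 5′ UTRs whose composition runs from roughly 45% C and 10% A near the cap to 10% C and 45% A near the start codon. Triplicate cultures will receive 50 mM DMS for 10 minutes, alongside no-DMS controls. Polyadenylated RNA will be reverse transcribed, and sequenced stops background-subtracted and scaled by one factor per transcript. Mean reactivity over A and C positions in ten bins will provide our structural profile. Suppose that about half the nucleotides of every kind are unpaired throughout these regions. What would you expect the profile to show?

Let's look at what each bin averages. Pairing is constant, but adenine makes up about 18% of the scored positions near the cap and 82% near the start codon. We would get a flat line only if unpaired A and unpaired C gave equal signals. They generally do not, because DMS stop profiles report adenine N1 methylation more strongly than cytosine N3 methylation, by very roughly two- to threefold.

If we give C a signal of one and A two, our mean runs from 1.18 to 1.82. With A at three, it runs from 1.36 to 2.64. Having half of each unpaired simply halves all these values.

Does our processing cancel this? The no-DMS control removes spontaneous stops, but knows nothing about methylation preferences. One scaling factor per transcript multiplies both ends equally and preserves the slope.

We should therefore expect reactivity to rise roughly 1.5- to twofold from cap to start codon, falsely suggesting a structured cap region and an open start region. We should normalise A and C separately before binning, or calibrate against denatured RNA treated with DMS. With uniform pairing, the corrected profile should be approximately flat.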